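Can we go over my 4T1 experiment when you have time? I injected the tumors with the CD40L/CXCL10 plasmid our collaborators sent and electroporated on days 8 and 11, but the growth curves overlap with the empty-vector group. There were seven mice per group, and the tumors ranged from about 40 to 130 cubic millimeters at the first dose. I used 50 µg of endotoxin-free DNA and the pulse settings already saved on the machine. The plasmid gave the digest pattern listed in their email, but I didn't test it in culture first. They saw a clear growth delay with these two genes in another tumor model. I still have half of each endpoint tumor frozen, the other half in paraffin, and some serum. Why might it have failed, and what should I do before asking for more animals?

My best bet is poor delivery, so check the saved pulse program first. A common starting point for tumor gene transfer is six 100 µs pulses at about 1,300 V/cm, and the voltage must match your electrode gap. Compare it with your collaborators' settings.

Next comes the plasmid, since a digest doesn't establish expression. Sequence it fully, confirm both genes are mouse, and transfect 4T1 alongside 293T. At 48 hours, stain intact cells for CD40L and measure CXCL10 by ELISA. If only CD40L is missing, see whether it follows CXCL10 and a 2A peptide. A type II membrane protein in that position may barely reach the surface despite normal secretion of its partner, so try a version with CD40L first.

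It may also have expressed without helping, because 4T1 resists many immunotherapies. Your size range could hide a modest effect with seven mice, so reanalyze individual curves adjusting for starting volume.

Try vector-specific RT-qPCR on the frozen tumors, with DNase treatment and no-RT controls, and stain the paraffin sections for CD8. Detectable transcript is informative, but a negative isn't, as expression often fades before endpoint. Save the serum, which is unlikely to reflect brief local expression.

If the plasmid works in culture, request a pilot with three or four mice per pulse setting, plus empty-vector controls, and measure tumor expression at 48 hours. Then repeat with tumors randomized at 40 to 70 cubic millimeters. If good expression still gives no delay, try their model or add anti-PD-1. Bring the individual curves and pulse settings, and we can start there.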